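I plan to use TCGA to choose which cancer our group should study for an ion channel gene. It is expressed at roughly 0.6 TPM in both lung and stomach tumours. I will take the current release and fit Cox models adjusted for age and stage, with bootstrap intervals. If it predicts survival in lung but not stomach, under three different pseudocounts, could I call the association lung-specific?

All your checks sit downstream of a single processing step. Anything that step gets wrong is handed to every repeat, so their agreement offers more comfort than it should. In antibody modelling, a binding score can look poor on one program's structures and good on another's, despite averaging many models, possibly because each batch shares errors.

Your shared step is turning reads into expression values. Bootstrapping reuses those values, and pseudocounts leave patient ranks unchanged. For a gene this faint, another pipeline may reorder the patients, probably through annotation and read assignment. Either cancer's estimate could rise or fall, and you could commit the group to a contrast that depends on processing. Significance in only one cancer would not establish a difference anyway.

Although few cases have been examined, standard quantifications of a weakly expressed gene can correlate as poorly as about 0.4 and tell different survival stories. Get STAR and legacy RSEM values for both cancers, checking that they really are separately processed, and fix your primary source first. Within each cancer, match patients, measure agreement, standardize each source and fit identical Cox models. Report all four hazard ratios per standard deviation with their intervals, and test the lung–stomach difference directly under each source.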